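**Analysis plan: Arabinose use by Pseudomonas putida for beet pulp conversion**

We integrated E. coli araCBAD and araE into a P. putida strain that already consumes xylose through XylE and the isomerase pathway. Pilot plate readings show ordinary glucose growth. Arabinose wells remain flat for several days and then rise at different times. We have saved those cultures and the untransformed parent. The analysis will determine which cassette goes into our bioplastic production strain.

The first priority is to compare the current cassette with one lacking araE, before adding transport or strengthening promoters. In P. taiwanensis with a XylE-containing xylose module, araE impairs arabinose growth even as one natively regulated copy, whereas araCBAD alone works well. Findings differ between labs, so we will check whether this applies to our host. Simply ranking wells by maximum rate could mislead us, because late growth may come from mutants.

1. We will verify the background, including gcd status and the xylE, xylA, xylB, talB and tktA genes, since metabolic differences can be mistaken for transport effects.
2. We will integrate araC and araBAD with their native divergent promoter region, omitting araE and its promoter.
3. We will follow independent clones of both designs on arabinose and glucose for up to seven days. Glucose alone cannot expose a defect that requires induction.
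4. We will report lag separately from rate, calculated as the slope of ln(OD) against time during exponential growth.
5. We will purify colonies from late cultures and retest them on arabinose. Prompt growth will suggest a heritable change, which a single batch can select.
6. We will sequence isolates from independent cultures, beginning with the cassette. Recurring stops or frameshifts will mark a gene for removal. For missense changes, we will delete the gene to see whether it is still required, since a necessary enzyme may need adjusted activity.
7. We will recreate the candidate change in the unevolved parent and accept it only if both lag and rate match the evolved isolates.

Only a confirmed module will enter the production strain. If the minimal cassette fails, or is inadequate at low sugar concentrations, we will test graded, weak transporter expression in separate variants, treating its benefit as unproven.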